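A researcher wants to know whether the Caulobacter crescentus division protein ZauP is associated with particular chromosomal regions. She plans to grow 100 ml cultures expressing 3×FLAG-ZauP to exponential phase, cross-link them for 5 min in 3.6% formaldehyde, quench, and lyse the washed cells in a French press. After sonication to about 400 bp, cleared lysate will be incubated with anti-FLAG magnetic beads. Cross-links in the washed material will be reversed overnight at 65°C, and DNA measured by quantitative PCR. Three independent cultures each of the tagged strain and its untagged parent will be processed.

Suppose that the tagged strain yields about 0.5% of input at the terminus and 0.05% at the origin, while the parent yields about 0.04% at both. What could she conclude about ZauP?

Your comparisons each remove something different, so it helps to check what they leave behind. The untagged parent measures DNA that sticks to the beads or antibody, but it cannot measure DNA nonspecifically cross-linked to ZauP, since its ZauP isn't captured. With 3.6% formaldehyde, that is a fair concern. However, the origin in the tagged strain covers this gap, because it shares the same protein, fixation and pull-down. Indiscriminate cross-linking should raise both loci, yet the origin is 0.05% against the parent's 0.04%. An artefact would need a roughly tenfold preference for the terminus, appearing only with the tag. Five minutes of stronger fixation gives no reason to expect that.

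The loci also differ in copy number, since replicating cells carry more origins than termini, and they may amplify differently. Both effects cancel when each locus is expressed against its own input from the same lysate. The parent's equal recoveries also argue against terminus fragments simply being stickier.

You can conclude that tagged ZauP is preferentially associated with the terminus region in these cells. Recovery there is about 12.5 times that in the parent and tenfold that at the origin, which is essentially at background. Formaldehyde links proteins to each other as well as to DNA, so this does not establish that ZauP binds DNA itself, and a division protein could well be held there through a DNA-binding partner. More loci would show how far the association extends and whether other regions share it.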